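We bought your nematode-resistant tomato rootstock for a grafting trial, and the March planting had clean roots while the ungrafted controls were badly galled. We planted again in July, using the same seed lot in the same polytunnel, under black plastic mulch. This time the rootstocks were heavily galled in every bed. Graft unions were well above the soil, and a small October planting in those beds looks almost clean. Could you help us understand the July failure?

The July soil was very probably too hot for the resistance to work. Nematode resistance in tomato rootstocks generally comes from the Mi-1 gene, which becomes unreliable above about 28°C, and soil under black plastic in a summer tunnel can easily exceed that. A few hot days after transplanting let nematodes establish, and those galls remain after the soil cools.

Your nearly clean October planting argues strongly against a resistance-breaking population, while the shared seed lot and high unions make faulty seed or scion rooting unlikely.

For next summer, switch to white or reflective mulch or straw, ventilate fully, add 30 to 40% shade and keep the beds evenly moist by drip. Log soil temperature at 10 to 15 cm for a week before planting, aiming for daily peaks below 28°C. If you can't achieve that, plant in spring or autumn and use midsummer for solarisation. Get a nematode count first, since the July crop probably raised numbers, and remove as much galled root as possible.

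To confirm the cause, grow the rootstock and a susceptible tomato in pots of bed soil at about 24°C and 32°C for six weeks. Rootstock galling only in the hot pots points to heat. If it galls heavily in both, have a diagnostic lab check the nematode species and virulence.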